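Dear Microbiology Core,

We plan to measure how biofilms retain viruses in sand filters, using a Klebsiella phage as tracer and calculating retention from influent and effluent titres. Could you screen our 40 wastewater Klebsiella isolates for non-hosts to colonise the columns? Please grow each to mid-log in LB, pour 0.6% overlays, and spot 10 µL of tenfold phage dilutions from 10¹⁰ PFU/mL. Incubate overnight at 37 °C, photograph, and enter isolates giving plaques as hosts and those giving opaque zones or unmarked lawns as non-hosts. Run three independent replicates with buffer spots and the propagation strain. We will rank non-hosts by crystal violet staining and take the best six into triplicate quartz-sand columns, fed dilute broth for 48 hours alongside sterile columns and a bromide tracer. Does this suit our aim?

For influent and effluent titres to measure general retention by a biofilm, the tracer must neither multiply in the bacteria nor interact with them in a way peculiar to that phage. The screen therefore needs to establish more than an absence of plaques.

Much of the design is sound. The dilution series separates true plaques from killing at high phage doses, and the propagation strain and buffer spots expose inactive stock and spotting artefacts. Sterile columns account for losses to sand and background inactivation, while bromide reveals altered flow. Crystal violet is an imperfect predictor of growth on quartz, but it is reasonable for shortlisting.

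The difficulty lies in counting opaque zones as evidence of a non-host. Many Klebsiella phages carry tail depolymerases that bind and digest particular capsules. An opaque spot can mean that the capsule is being stripped without productive infection, or it can reflect abortive infection, lysogeny or inefficient replication. In a column, such an isolate could capture tracer specifically, lose matrix as the phage passes, or release progeny. Retention could then be biased in either direction, and selecting strong biofilm formers would not remove these isolates.

An unmarked lawn is better evidence, but it still does not exclude adsorption. Phage can bind and inject DNA, then be destroyed by restriction or another intracellular defence without leaving a visible trace. Each such particle disappears from the effluent titre and is counted as retained. Neither sterile sand nor bromide would reveal this.

The screen as written carries a substantial risk of selecting strains that distort the measurement, although how many is uncertain. Two changes are warranted. Score opaque zones separately and exclude those isolates. Then test the shortlisted isolates with unmarked lawns in an adsorption assay in the column medium, following free phage over the intended contact time against cell-free and propagation-strain controls. Take forward the best six biofilm formers that show neither appreciable loss nor gain of phage.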